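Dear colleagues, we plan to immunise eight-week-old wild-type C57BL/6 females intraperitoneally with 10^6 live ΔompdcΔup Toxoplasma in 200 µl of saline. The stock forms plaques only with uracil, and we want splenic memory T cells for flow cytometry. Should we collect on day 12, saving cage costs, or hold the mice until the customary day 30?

Thank you for the details. The longer schedule relies on a disabled organism staying in check, and disabled things can keep some function. A yeast proteasome docking tail missing its last residue can still hold, possibly through the residues left behind.

For leftover growth to spoil your schedule, the host must let parasites accumulate. Rag1−/− mice do: this strain, rescued by about 1 µM uracil, expands without reverting, probably on tissue uracil, and kills them in the third week. For them, we would want its threshold measured against cps1-1 and sampling finished by day 12.

Your mice are wild-type C57BL/6, which control this strain at this dose and route, with burden falling about fivefold by day 12. Early collection would only give you effector cells before memory has developed. Please book day 30, with routine husbandry and monitoring.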